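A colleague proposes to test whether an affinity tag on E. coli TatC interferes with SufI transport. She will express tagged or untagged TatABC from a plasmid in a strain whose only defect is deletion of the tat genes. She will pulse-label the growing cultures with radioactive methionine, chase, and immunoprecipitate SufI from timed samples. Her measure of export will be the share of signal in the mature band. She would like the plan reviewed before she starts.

The plan is sound. Tat assays mislead when the E. coli machinery is rebuilt from octyl glucoside. Those proteoliposomes are essentially inactive without added MPIase glycolipid, and in ones made from extracts, imported SufI stays uncleaved, so the mature band misses it. Here transport takes place in living cells, which have their own MPIase and signal peptidase. Nothing needs adding, and the mature band is the right readout.

She should proceed as follows.

1. Grow the tagged, untagged and empty-vector strains in the same methionine-free medium to similar densities. Include a culture expressing twin-lysine SufI with untagged TatABC, to show that processing depends on the Tat signal.
2. Induce every culture identically. Keep an unlabeled sample for a TatC immunoblot, since a tag could change the amount of protein as well as its activity.
3. Pulse briefly with labeled methionine, then add excess unlabeled methionine to begin the chase.
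4. Withdraw equal samples immediately and at several later times. Put each straight into cold trichloroacetic acid so that export stops at the recorded moment.
5. Wash and redissolve the precipitates, immunoprecipitate SufI, and run a gel that separates precursor from mature protein.
6. Subtract local background and calculate mature / (mature + precursor) for each lane, correcting for methionines lost with the signal peptide.
7. Plot that fraction against chase time for independent cultures. The empty-vector and twin-lysine samples provide the baseline.

If mature SufI accumulates at a similar rate with both constructs, she should keep the tag. If it accumulates more slowly despite similar TatC levels, she should move or replace the tag. If slower export comes with less TatC, she should match expression and repeat the chase.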